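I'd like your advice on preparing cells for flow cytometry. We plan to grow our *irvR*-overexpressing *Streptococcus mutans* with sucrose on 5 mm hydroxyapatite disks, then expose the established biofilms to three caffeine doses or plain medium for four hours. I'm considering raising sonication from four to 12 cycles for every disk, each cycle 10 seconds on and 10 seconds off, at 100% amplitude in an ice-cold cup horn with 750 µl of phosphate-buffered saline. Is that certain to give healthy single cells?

No. It is a reasonable starting point, but its effects on recovery, viability and fluorescence aren't established. The problem it addresses is real: caffeine can toughen these biofilms so that a routine adequate for controls leaves large aggregates, which your cytometer would exclude or count as single events.

Try four, eight and 12 cycles on spare disks from every dose, including zero. At each setting, image the suspension, check its fluorescence, inspect the disk and plate a sample. Adopt throughout the fewest cycles that disperse the most stubborn group with viability intact. If no setting manages both, move to confocal imaging of undisturbed biofilms.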